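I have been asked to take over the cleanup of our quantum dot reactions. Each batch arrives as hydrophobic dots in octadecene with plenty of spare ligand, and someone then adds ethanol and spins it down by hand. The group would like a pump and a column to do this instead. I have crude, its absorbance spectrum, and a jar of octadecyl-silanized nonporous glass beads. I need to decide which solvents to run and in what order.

What will hold the dots in the bed? My instinct is to keep using ethanol, but it dissolves oil and makes agglomerates that do not adhere on their own. A centrifuge collects those, whereas beads need the oil. Methanol leaves the oil as a second liquid, which wets the hydrophobic glass and keeps the dots in a film.

I will therefore shake crude with beads and methanol under ultraviolet light, looking for glowing, coated beads. Then I will inject dye into the packed column to find VE, the volume that elutes 99.5% of its integrated signal.

After conditioning with methanol, I will load crude together with methanol, starting at 2 mL of crude per 24 mL column. About 2 VE of methanol comes next. Only then does ethanol belong, as a 0.5 VE wash, because it extracts more strongly but can release dots. Hexane elutes the product.

I expect roughly 80% recovery and the purity of one precipitation. That rests on a single formulation, so I will compare dilution-corrected first-exciton absorbance times volume in product and feed.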